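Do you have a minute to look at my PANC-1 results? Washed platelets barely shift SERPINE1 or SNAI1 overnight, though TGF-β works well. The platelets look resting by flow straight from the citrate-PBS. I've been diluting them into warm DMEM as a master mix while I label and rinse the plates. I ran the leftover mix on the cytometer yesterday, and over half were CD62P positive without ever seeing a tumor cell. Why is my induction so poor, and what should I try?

My best bet is that the platelets are activating in the master mix and are partly spent before they reach the cells. DMEM has about 1.8 mM calcium, which overwhelms the diluted citrate and lets residual plasma generate thrombin. Serum and alkaline drift in air can make that worse. Released TGF-β would still be transferred with the mix, though, so early activation may not be the whole explanation.

I'd work through these in order:

1. Drop the warm hold. Label and rinse the plates first, add equilibrated DMEM, then add concentrated platelets directly to each well. Keep the stock at room temperature and its volume below a tenth of the total, with matching buffer in the controls.
2. Add EGTA to the wells just before the platelets, since calcium can blunt induction there too, probably through early activation. Start at 2 mM (9.6 µL of 100 mM stock in 480 µL final). Above about 3 mM you can lose induction, and PANC-1's optimum is uncertain, so titrate 0, 1, 1.5, 2 and 2.5 mM. Pick the best dose that leaves baseline expression, the TGF-β response and attachment unchanged.
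3. Check the delivered dose, since activated platelets clump and stick to the tube. Count the mix and stain for CD62P at 0, 5, 15 and 30 minutes, with and without EGTA. If activation is almost immediate, add a wash with 1 µM PGE1 and rest them in calcium-free HEPES Tyrode's. If about 1 U/mL hirudin prevents it, thrombin is responsible.
4. Consider too little active TGF-β. Platelets release it mostly in latent form, whereas your recombinant control is already active. Try 100, 300 and 1,000 platelets per tumor cell in a small volume of serum-free medium.
5. Check the timing. SNAI1 can peak within hours, so collect at about 3 and 24 hours. Flat SERPINE1 overnight does suggest a weak stimulus, however.

The quickest deciding experiment is one plate comparing buffer and directly added platelets (each with and without EGTA), your held mix, thrombin-induced releasate and TGF-β, all with the same donor and a thrombin-only control. Include pSMAD2 at one to two hours if you can.

If direct addition wins, handling was the problem, and a further gain with EGTA implicates calcium. If only releasate works, trigger the platelets in the well with TRAP-6 (for human platelets), including an agonist-only control, though this bypasses tumor-triggered activation. If none of these works, acid-activate and neutralize some releasate. A response then points to latency, while none suggests too little TGF-β, which an ELISA will confirm.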